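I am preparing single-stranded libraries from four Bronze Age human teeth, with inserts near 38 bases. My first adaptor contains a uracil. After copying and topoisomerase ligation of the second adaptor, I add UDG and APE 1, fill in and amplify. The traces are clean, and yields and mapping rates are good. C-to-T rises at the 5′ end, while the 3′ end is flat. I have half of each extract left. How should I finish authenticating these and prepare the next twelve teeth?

Remake one library from the same extract without UDG before drawing conclusions about authenticity. Single-stranded libraries should show C-to-T rising at both ends, and your digestion is the first suspect.

UDG cannot distinguish the adaptor's uracil from a deaminated cytosine in tooth DNA. You might expect the copy to preserve that information, but your second adaptor is joined to the original strand. The copy still needs fill-in when the enzymes arrive. Why this should remove the 3′ signal and spare the 5′ one is unknown. Good yields, mapping rates and insert sizes do not rule it out.

Build the replacement this way:

1. Reorder the first adaptor with the uracil near its 5′ end changed to dSpacer, a stable mimic of an abasic site. This lets you suppress dimers without digestion. Keep it short and specify 5′ phosphorylation and HPLC purification, as topoisomerase probably turns unphosphorylated impurities into dimers.
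2. Ligate, make the copy with Taq or another enzyme that reads through uracil, add the second adaptor and clean up.
3. Leave out both UDG and APE 1. The latter is reportedly unnecessary with dSpacer, but carry a water blank through to be sure.
4. Hold the PCR mix at 72°C for five minutes to fill the nick, then denature and cycle. This polymerase must also tolerate uracil.
5. Titrate the input downwards to learn where dimers return. With very little DNA, expect more than digestion would leave.
6. Sequence lightly and examine each end separately for C-to-T. Do not look for 3′ G-to-A, which is the double-stranded pattern.

Support for this explanation rests on little material and a single protocol, so your comparison of old and new libraries matters. If the 3′ rise returns, use the new preparation for all the remaining teeth.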